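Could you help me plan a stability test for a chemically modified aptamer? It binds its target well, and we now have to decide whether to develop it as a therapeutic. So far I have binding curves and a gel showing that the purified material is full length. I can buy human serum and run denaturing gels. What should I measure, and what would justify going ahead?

Most people would begin with one serum pool and demand a 24-hour half-life. That lets the purchase decide the outcome, since differences in nuclease activity can move a half-life more than tenfold between human sera.

Instead, buy three or more independent sera that have not been heat-inactivated, and never mix them. Choose a clinically validated aptamer resembling yours in chemistry, PEG status and end protection, such as the oligonucleotide of pegaptanib. Use it to identify your harshest serum.

Run both molecules side by side in each serum at 37 °C, with equal concentrations and serum fractions. Collect a prequenched zero, then samples at 5, 15 and 30 minutes and 1, 2, 4, 8 and 24 hours. Fit the intact fraction to exp(−kt), calculate 0.693/k, and divide your half-life by the reference's within each serum.

Advance if that ratio reaches one in harsh serum, survival in ordinary sera suits your application, and the surviving aptamer still binds. This rule has not been validated, so repeat borderline results. Circulation time needs its own measurement in vivo.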